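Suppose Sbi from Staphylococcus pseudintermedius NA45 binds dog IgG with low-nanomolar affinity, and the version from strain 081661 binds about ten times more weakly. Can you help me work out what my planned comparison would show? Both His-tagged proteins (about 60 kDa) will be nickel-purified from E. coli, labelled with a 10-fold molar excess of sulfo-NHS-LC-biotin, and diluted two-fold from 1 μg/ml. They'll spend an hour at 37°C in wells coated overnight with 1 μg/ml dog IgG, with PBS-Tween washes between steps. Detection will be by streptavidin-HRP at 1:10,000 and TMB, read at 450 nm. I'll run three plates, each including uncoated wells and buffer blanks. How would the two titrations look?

Both should give signals that fall with dilution, with the 081661 curve shifted about tenfold towards higher concentrations, or three to four of your two-fold steps. NA45 should start near its plateau, while 081661 should fall from the first well and reach background sooner. Uncoated wells and blanks should stay low.

For a 60 kDa protein, 1 μg/ml is about 17 nM. Taking illustrative dissociation constants of 2 and 20 nM gives these rough occupancies:

| Sbi (μg/ml) | NA45 | 081661 |
|---|---|---|
| 1 | 89% | 45% |
| 0.25 | 68% | 17% |
| 0.063 | 34% | 5% |
| 0.016 | 12% | 1% |

Absorbance should broadly follow this pattern while the TMB reaction is in range, so the top wells may differ only about twofold, with the ratio widening down the series. Washing may lower the weaker binder's signal further.

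Biotinylation could in principle distort the comparison by modifying lysines at the binding site or labelling one protein more heavily. However, a 10-fold excess typically adds only a few biotins, spread among dozens of lysines, and two closely related proteins treated alike should label similarly. That is unlikely to hide a tenfold difference.

Your three plates should therefore show clearly stronger binding by NA45. Since 081661 won't reach its plateau, express the difference as the ratio of concentrations needed to give the same absorbance.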